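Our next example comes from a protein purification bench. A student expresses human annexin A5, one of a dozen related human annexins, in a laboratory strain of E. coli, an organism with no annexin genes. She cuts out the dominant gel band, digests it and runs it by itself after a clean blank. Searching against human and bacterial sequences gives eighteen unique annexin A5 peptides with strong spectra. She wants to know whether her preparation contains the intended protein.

When would you distrust such a count? You would hesitate in tissues containing several close relatives, where a missing member can still collect a few supposedly unique peptides. There you would compare samples for both coverage of its distinguishable sequence and peptide abundance. But look at her host. It makes no annexins, so the tube holds no relative to be mistaken for this one, and the blank shows no carryover. The ordinary two-peptide criterion serves perfectly well. She has annexin A5, and she can continue with her purification.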